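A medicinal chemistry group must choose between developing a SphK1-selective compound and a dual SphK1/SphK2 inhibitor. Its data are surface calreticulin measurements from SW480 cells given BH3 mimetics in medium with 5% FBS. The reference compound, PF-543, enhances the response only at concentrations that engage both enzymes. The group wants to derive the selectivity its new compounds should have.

Begin with where cells obtain sphingosine-1-phosphate (S1P):

S1P supply = SphK1 production + SphK2 production + serum contribution.

Nanomolar PF-543 removes only the first term. The third might sustain signaling, so a micromolar requirement cannot establish that the second must go too.

Before choosing a dual inhibitor, shrink the third term by treating in 5% delipidated FBS. With a submaximal stimulus, calculate E = signal with stimulus plus 100 nM PF-543 / signal with stimulus alone. E reliably above one supports SphK1 selectivity under those conditions, though perhaps not in S1P-rich surroundings in vivo. Masking is still hypothetical, so test whether S1P add-back lowers E.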